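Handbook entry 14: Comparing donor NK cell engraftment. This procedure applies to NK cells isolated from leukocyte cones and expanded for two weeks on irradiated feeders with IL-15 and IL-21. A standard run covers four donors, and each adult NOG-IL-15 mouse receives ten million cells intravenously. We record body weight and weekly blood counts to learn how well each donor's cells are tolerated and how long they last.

Step 4 matters most. Although NK cells depend on cytokines, supplying them until harvest delivers activated cells that can make mice lose weight within 24–48 hours. Some donors cause drastic losses, which can empty their groups and distort the comparison.

1. Pilot each donor with irradiation-only controls, using the steps below. The supporting evidence is slight and other laboratories have had mixed results, so we must separate cell effects from radiation effects ourselves.
2. Start first-cycle cultures and grow more than you need. Thawed, re-expanded cells engraft less well, and numbers may drop during the rest.
3. On day 10, weigh the mice and give 0.9 Gy, confirming the dose on our irradiator. Radiation aggravates the reaction, and NOG-IL-15 mice recover poorly from the 1.5 Gy used for NSG-IL-15 mice. The four-day gap is workable, though not proven better than a shorter one.
4. **On day 12, wash the cells and reseed them in medium containing no cytokines.** This lets activation subside, usually without reducing engraftment. Leave out IL-15 as well, since removing IL-21 alone is not known to suffice. Rest all donors equally, and keep an aliquot of each in cytokines.
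5. On day 14, count viable cells again and stain both fractions. Lower CD69 indicates that the rest worked, while retained CD16, NKp46, NKG2D and CD38 indicate a preserved phenotype.
6. Inject, weighing the mice then and every day afterwards. Expect stable weight and undetectable plasma human interferon-gamma. Do not relax monitoring for T-cell-depleted cultures, because depletion addresses later graft-versus-host disease.
7. If recipients lose more than controls, lengthen the rest towards four days in the next run, as viability permits.
8. Count human CD45-positive, CD56-positive blood cells weekly. They typically peak at days 7–14 and last about four weeks.

Add an unrested arm for trafficking questions, and revalidate the procedure for hosts lacking human IL-15.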